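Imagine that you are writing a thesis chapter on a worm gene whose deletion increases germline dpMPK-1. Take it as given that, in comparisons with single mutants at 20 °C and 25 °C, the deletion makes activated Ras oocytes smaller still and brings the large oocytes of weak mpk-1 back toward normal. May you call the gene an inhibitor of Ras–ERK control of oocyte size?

Ask yourselves what the claim rests on. If it were brightness alone, I would stop you, because worms lacking rskn-1 also gain dpMPK-1, and their oocyte interactions run against that signal. But look at what we were given. Removing our gene worsens too much signaling and compensates for too little. Those are the two crosses I would have requested, and both point the same way as the antibody. Your claim also concerns the very trait scored in them. So go ahead and call it an inhibitor of the pathway's effect on oocyte size.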